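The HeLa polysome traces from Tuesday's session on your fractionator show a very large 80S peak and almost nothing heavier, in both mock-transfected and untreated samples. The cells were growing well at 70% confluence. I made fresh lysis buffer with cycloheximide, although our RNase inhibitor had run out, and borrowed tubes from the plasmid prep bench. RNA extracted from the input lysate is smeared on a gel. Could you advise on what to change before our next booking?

RNase contamination is the likeliest cause. It cuts polysomes into 80S monosomes, and the smeared input places the damage before fractionation. Plasmid benches are a common source because resuspension buffer contains RNase A.

Remake the lysis buffer and sucrose solutions from RNase-free stocks, use unopened tubes and filter tips, and clean your pipettes. Add RNase inhibitor at 100 to 200 U/ml to the lysis buffer, with 1 mM DTT, 100 µg/ml cycloheximide and 5 to 10 mM magnesium. Keep everything ice cold and work quickly.

Before your booking, check RNA from a trial lysate for sharp 28S and 18S bands at roughly 2:1. If the RNA is intact but polysomes remain low, suspect runoff: feed the cells a few hours before harvest and include cycloheximide in the washes.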